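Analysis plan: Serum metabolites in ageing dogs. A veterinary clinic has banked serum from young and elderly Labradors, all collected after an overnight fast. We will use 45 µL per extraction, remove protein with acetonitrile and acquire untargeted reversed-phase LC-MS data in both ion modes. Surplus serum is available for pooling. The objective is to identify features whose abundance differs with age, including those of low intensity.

Rationale. Serum will be adjusted to 1% (v/v) formic acid before it meets acetonitrile. Direct precipitation clears protein well but can leave weak, variable signals, which would obscure modest age differences. Loss of hydrophobic metabolites on carrier proteins is the suspected cause. Dose and order are fixed, because lower concentrations underperform and acidifying finished extracts does not recover intensity.

Extraction. Each tube will be handled as follows.

1. Calculate acid volume as serum volume / (stock percentage − 1). Add 5 µL of 10% aqueous formic acid to 45 µL of thawed serum.
2. Vortex for 30 seconds and place on ice, keeping contact time short and uniform.
3. Add 200 µL of cold acetonitrile and vortex for another 30 seconds.
4. Chill for 30 minutes, centrifuge at 16,000 × g for 15 minutes at 4 °C and transfer the supernatant.

Blanks and pooled controls will receive identical acid treatment.

Qualification. Support for this preparation is narrow, and its benefit in canine serum must be checked. Before using study aliquots, we will extract at least five replicates of one pool with acid and five without, and run both polarities. Each feature's coefficient of variation will be calculated as 100 × standard deviation / mean.

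Decision rule. We will adopt pretreatment if intensity increases, more features fall below both 30% and 5% variation, and priority analytes are preserved. Otherwise, we will retain direct precipitation. Total feature count will not decide the matter, since it may dip slightly. We anticipate signal gains in both modes and precision gains mostly in positive mode.

Age comparison. One preparation will be used for every dog, because extraction affects which features distinguish groups. We will compare log intensities between age groups with false discovery rate control. Highly polar or acid-labile targets will need separate validation, as some amino acids can lose signal.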